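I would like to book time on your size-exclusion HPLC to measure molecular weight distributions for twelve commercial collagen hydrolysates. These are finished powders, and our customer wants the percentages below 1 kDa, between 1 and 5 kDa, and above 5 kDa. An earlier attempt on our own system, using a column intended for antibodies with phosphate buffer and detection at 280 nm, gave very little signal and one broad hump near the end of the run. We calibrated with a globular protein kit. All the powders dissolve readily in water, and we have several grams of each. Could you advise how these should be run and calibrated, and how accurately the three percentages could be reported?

These should be run on a peptide-range column with detection at 214 nm and calibrated with peptides. Collagen has no tryptophan and little tyrosine, which explains the weak signal at 280 nm. The late hump arose because the peptides were too small for an antibody column to separate.

I would use the following method.

1. Use a TSKgel G2000SWXL or equivalent, 7.8 by 300 mm, with 40% acetonitrile and 0.1% TFA at 0.5 mL/min for about 35 minutes. A Superdex 30 Increase is a good alternative for very small peptides, while aqueous phosphate with salt suits powders that dissolve poorly in acetonitrile.
2. Prepare each powder in duplicate at 2 mg/mL in mobile phase, filter through a compatible low-binding membrane and inject 10 to 20 µL.
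3. Calibrate log molecular weight against retention time, preferably with characterised collagen peptides spanning both boundaries. Otherwise, use cytochrome c, aprotinin, bacitracin and two or three short peptides. Globular standards tend to overstate collagen peptide masses because collagen chains are more extended.
4. Divide the chromatogram at the times corresponding to 5 and 1 kDa, excluding solvent and salt peaks consistently. Include blanks and repeat one sample throughout as a control.

Expect repeatability of roughly one to two percentage points. Absolute accuracy is poorer, and different columns or calibrants can shift a fraction by ten points or more when the peak lies near a boundary. Detection at 214 nm also under-represents free amino acids and the smallest peptides.

I would report whole numbers as percentages of UV peak area by apparent molecular weight, naming the column and standards. If absolute masses are essential, SEC with light scattering can check the larger material, although it is weak below 1 kDa.

Allow about two instrument days and send 100 mg of each powder. Please ask first whether your customer's specification names a method, since matching it matters most for comparable figures.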